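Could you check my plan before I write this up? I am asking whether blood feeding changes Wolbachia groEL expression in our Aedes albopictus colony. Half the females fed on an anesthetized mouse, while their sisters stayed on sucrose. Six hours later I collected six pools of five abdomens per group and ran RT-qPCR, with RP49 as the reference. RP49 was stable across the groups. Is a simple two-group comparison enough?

A hasty review might call your design incomplete and ask for another meal group, but that would be wrong here. The extra group is needed when an artificial meal contains heat-inactivated serum or plasma, because heating can alter host expression and hide a Wolbachia response. Your females drank directly from a mouse, so nothing was heated. Go ahead as planned. For each pool, calculate ΔCt as groEL Ct minus RP49 Ct, and express abundance as 2^−ΔCt. Report the difference between groups, with its confidence interval, as the response to blood at six hours.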